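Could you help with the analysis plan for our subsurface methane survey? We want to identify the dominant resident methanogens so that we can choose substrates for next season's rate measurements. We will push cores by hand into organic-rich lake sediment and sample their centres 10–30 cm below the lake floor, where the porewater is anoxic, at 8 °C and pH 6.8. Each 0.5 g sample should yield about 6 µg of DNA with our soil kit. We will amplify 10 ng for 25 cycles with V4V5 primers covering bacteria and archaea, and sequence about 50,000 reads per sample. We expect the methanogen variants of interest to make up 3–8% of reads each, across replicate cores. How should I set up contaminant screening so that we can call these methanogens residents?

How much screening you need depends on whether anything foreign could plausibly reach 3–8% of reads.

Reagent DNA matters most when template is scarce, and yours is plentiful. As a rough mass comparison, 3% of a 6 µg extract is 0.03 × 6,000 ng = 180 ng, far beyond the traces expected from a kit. That argument holds whichever organisms the kit happens to carry, methanogens included. Starting the PCR with 10 ng similarly leaves background in the master mix little opportunity to compete.

Could something richer than a reagent get in? Surface mud might be dragged down the liner, but you sample the centres, and a trace smear could hardly supply several percent of so much DNA in core after core. Leakage between wells or indexes usually moves few reads, and its source would be your own sediment. Its main consequence is that true dominants may appear in the controls, so removing everything seen there could discard the organisms you want.

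An ordinary screen is therefore enough. Run an extraction blank with each batch and a no-template PCR using the same primers, then denoise and remove chimeras as usual. Review the controls for a major mishap, looking at counts because percentages exaggerate a few stray reads.

I expect sparse controls and am very confident that methanogens recurring at 3–8% across replicate cores can be treated as residents. DNA does not establish their activity, but it gives you a sound shortlist of substrates for measuring it.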